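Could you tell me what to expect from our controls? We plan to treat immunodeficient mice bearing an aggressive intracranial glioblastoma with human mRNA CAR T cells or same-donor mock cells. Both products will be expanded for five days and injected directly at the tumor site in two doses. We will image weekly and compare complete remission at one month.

Many people would worry about the blood–brain barrier, but your injections bypass it.

A better question is whether a living control could do the treatment's job. When a comparator produces most of the possible response, even a good treatment has little left to add. That happens after near-total resection of subcutaneous tumors, where locally injected, unexpanded mock cells can clear roughly 80–100%. There, you would make tumor burden during days 2–8 the primary endpoint and consider expanding the cells.

The problem requires controls that actually cure mice, however. Yours are expanded cells facing an aggressive intracranial tumor, a setting in which, on the limited evidence available, mock cells do not produce remissions.

Expect few or no tumor-free controls at one month. I can't promise that the CAR will cure any mice, but there is room to see it if it does. Keep the weekly imaging and compare remission against the mock arm as planned.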